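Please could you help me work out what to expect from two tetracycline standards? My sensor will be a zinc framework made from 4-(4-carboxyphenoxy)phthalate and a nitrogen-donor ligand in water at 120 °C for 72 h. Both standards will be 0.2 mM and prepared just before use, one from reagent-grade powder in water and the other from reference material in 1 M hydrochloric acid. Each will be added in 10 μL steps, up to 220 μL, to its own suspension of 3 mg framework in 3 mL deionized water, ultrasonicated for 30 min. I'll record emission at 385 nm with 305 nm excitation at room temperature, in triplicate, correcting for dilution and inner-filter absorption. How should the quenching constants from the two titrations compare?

Your standards deliver the same tetracycline, 2 nmol per step and 44 nmol in total, reaching about 13.7 µM. The second also delivers 10 µmol of hydrochloric acid per step, a 5,000-fold excess over the analyte. In unbuffered water, that gives a nominal pH of 2.5 after one addition and 1.2 after the last.

A zinc carboxylate framework may tolerate moderate pH changes, but this goes well beyond those. Your 3 mg contains very roughly 15 to 30 µmol of carboxylate and nitrogen sites, so two or three additions supply enough acid to match them, and the full 220 µmol is around a tenfold excess. The solid can consume that acid mainly by giving up its zinc–ligand bonds, and finely sonicated particles should react quickly. You would soon be measuring protonated ligands, dissolved or precipitated, which neither optical correction accounts for.

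Tetracycline also dehydrates to anhydrotetracycline in strong acid. Fresh preparation limits this, and it is secondary to losing the sensor.

The constants should therefore disagree. The acid standard will most likely give a much larger apparent constant initially, with an abrupt change followed by a plateau, although the direction and size depend on how strongly the freed ligands emit at 385 nm. That slope would not be a tetracycline quenching constant, and only the aqueous titration can provide one. Titrate 1 M acid alone, which should reproduce most of the effect, and prepare the reference material in water, matching the pH of both standards and allowing for salt form and purity. They should then agree.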